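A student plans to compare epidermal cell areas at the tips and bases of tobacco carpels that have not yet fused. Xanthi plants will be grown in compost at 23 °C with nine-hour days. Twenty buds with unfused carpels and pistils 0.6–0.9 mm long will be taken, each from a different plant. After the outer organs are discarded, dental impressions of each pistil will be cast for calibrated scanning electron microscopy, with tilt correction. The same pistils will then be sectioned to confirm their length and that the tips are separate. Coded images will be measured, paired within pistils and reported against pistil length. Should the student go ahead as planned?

The comparison depends on catching pistils while the two carpel tips are still separate. Length alone would be an imperfect guide to that stage, but the student is selecting unfused carpels and then confirming both length and separation in sections of the same specimens. A pistil whose tips had just joined would therefore be recognised. Continuity lower down is expected, since the tobacco ovary wall grows as a shared structure, and it does not prevent a comparison of basal and apical epidermis.

Nine-hour days might be a concern for a plant needing long days to flower, but Xanthi tobacco is essentially day-neutral, and 23 °C in compost is suitable. The shorter light period may slow growth, which matters little when buds are staged by their own size and form. Pistils under a millimetre long are delicate, yet dental impression material is routinely used on still smaller shoot apices and is gentle enough to leave tissue fit for sectioning. Removing the outer organs exposes the surfaces needed. The material may not enter the narrow cleft between the carpels, but the question can be answered from their outer faces.

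The main measurement risks are shrinkage and foreshortening, either of which could affect tips and bases differently and create a false difference in area. Replicas of fresh tissue avoid the shrinkage caused by drying specimens for microscopy, while calibration and tilt correction address scale and surface slope. Coding limits the measurer's bias. Taking each bud from a different plant gives twenty independent pairs, and pairing within pistils removes much of the variation between plants. Reporting against length will also show whether the difference changes over the sampled range. Cell area alone would not establish rates of division or expansion, but the stated aim is only to compare areas.

The likely sources of error are either ruled out by the material or already dealt with in the design. The student should go ahead as planned.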